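On neuronal cell bodies in mouse cortex, roughly a quarter of synapses from parvalbumin neurons show no gephyrin, their customary marker. Fewer lack it on dendrites, so requiring it skews the apparent distribution of inhibition.

Likewise, nucleosome mapping normally keeps DNA fragments of a standard length. Fragile nucleosomes get cut shorter and are filtered away, leaving occupied promoters apparently bare. Each filter removes one kind of real case and so changes the overall picture.

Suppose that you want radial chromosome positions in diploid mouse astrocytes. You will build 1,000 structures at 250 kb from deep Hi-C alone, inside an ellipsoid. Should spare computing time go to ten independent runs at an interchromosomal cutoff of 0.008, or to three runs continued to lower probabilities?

| Requirement | Real cases lost | Error |
|---|---|---|
| Visible gephyrin | Many cell-body synapses | Their share reads low |
| Standard length | Fragile nucleosomes | Promoters look vacant |
| Probability of 0.008 | Rare contacts between chromosomes | Positions are probably distorted |

Choose the second option, since ten runs could simply repeat one bias. In simulated fibroblast populations of 1,000 at 200 kb, correct radial profiles require about 0.002, and 0.008 falls short. Contacts seen in just a few structures matter through their combined numbers.

For astrocytes at 250 kb, confirm the value. Simulate a map from a known population, rebuild it in triplicate at cutoffs spanning 0.002, and take your real runs down to one that restores the known radial profiles.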